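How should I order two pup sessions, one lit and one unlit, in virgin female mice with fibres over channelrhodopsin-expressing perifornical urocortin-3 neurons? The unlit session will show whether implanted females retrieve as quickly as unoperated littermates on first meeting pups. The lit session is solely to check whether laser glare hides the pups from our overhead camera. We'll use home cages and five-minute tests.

Starting untreated can be costly when the test itself gives lasting experience. In these females, a single unlit encounter can establish parenting that stimulation then fails to suppress, probably through learning. That is why suppression experiments use pup-naive animals in an ON, OFF, ON sequence.

It may well happen in yours, but it can only mislead you if you are estimating suppression. Your behavioural comparison is finished before any carryover begins, and glare is a property of the light and camera, however parental the mouse becomes.

Use the ordinary order. Record the unlit session first, testing the littermates alike, and compare retrieval latencies. Then turn the laser on in the next session and inspect the frames for glare.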